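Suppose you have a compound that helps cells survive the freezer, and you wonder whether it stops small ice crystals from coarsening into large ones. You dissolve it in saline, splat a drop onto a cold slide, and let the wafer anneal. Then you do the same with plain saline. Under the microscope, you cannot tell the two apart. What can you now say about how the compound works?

You can say only that it shows no detectable inhibition alone. Your freezer vials also held cells, and their presence can change how a compound behaves. So run four samples together: saline, compound, cells, and compound with cells. Keep both suspensions at the density you freeze. Now ask by what fraction the compound shrinks the grains in each pair. Clear shrinkage with cells, beyond any without them, means inhibition may contribute to protection after all. We have little evidence about how common this is, so look at those four samples before crossing the mechanism off.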